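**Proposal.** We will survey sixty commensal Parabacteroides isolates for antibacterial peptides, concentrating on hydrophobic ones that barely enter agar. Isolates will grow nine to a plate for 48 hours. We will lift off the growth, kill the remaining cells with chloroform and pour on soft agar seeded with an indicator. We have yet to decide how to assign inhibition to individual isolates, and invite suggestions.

**Review.** Many readers will worry about producers growing into the lawn, but the chloroform deals with that. My concern is the washing of an unsecured deposit just before it is mapped. Liquid can overcome weak adhesion, so the surface examined is no longer the one prepared. Thin carbon films show this when a large dose of ionic liquid shifts them, and droplets supposedly on carbon end up on bare support.

Here the soft agar could redistribute surface peptide, making inactive isolates look positive and real activity look like a damaged lawn.

Some poorly diffusing Bacteroides peptides give streaks and isolated patches well away from their producer, probably by riding on the overlay. For Parabacteroides this is only a suspicion, but it is reason enough not to assign clearing by proximity. Please add a pilot with marked footprints and replicates poured from opposite sides. Transported activity should follow the flow, whereas similar gaps on producer-free plates would suggest faulty overlays. Keep irregular clearing in the records, and credit an isolate only after it inhibits on a plate of its own.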